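This method is for detecting behavioral defects in planarians that have lost their glia.

Testing only rested worms misses most of the phototaxis defect in asexual Schmidtea mediterranea depleted of glia by RNAi against notch-1, delta-2 or su(H). Rested knockdown worms reach the dark side of a light gradient within two to three minutes, only slightly behind controls. After 20 minutes of shaking under direct light, they are delayed or fail to arrive within five minutes, while controls still perform normally.

Glial loss is the probable cause, although these genes also have expression outside glia, and their knockdown there could leave worms less able to move or orient after stress. One possible mechanism is that neurotransmitters or waste accumulate during stimulation without glia to clear them. Another is that the knockdowns chronically damage neurons.

Assay knockdown and control worms both before and after stimulation. Record a baseline, then shake both groups on an orbital shaker at 50 to 100 rpm for 20 minutes, under a direct LED light 25 to 30 centimeters away. Check that the water does not warm, and repeat the assay after a short, constant transfer delay. Retest some unstimulated worms to reveal any effect of repetition.

One way to score phototaxis is to start worms in the middle of a covered gradient arena and record their positions every minute for five minutes. Mean positions can be tested against the midpoint, which represents chance, using Bonferroni-corrected one-sample t-tests and omitting time zero. That does not establish a difference between groups, so also compare their before-to-after changes directly, keeping worms that never arrive. Examine speed and heading to separate poor movement from poor orientation. Confirm glial loss, and seek evidence independent of Notch before firmly attributing a deficit to glia.

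The challenge is known to expose a defect in these whole-body knockdowns. A briefer stimulus, or light or shaking alone, might suffice, but keep the full combination unless a side-by-side comparison shows that less works equally well. For partial depletion, other depletion methods, other behaviors or other species, include the challenge as a cheap precaution, easing it if controls falter. In those settings, check that it exposes a deficit before committing to a large screen.

A rested assay is enough when the question concerns only resting behavior, or when worms already fail at baseline. Otherwise, test both before and after the full 20-minute challenge.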